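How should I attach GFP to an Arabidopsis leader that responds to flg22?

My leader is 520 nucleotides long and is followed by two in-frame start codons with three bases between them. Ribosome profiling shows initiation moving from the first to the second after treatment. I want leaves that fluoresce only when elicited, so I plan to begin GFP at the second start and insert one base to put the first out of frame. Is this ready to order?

Expect that construct to glow at rest, because ribosomes that scan past the first start still reach GFP. Keep the whole leader and your extra base, but make two more changes together. Put a strong plant Kozak context (adenine-rich, with a purine at −3) immediately before the first start, and add 15 spacer nucleotides between the starts, giving 19 in all. Either change alone can still leak. Induction can survive both the stronger start and losing the native downstream sequence. The evidence comes from one leader, so compare mock and flg22 samples by immunoblot.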